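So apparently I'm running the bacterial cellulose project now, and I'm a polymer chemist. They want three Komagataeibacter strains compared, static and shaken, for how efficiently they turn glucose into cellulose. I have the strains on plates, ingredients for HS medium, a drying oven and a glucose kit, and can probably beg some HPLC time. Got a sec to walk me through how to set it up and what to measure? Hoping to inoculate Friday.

Compare grams of washed, dry cellulose per gram of glucose supplied, using triplicates (18 flasks) plus a sterile control for each condition. Start precultures today, since they need about three days, and delay Friday if they aren't ready.

1. Make HS with, per litre, 20 g glucose, 5 g peptone, 5 g yeast extract, 2.7 g disodium phosphate and 1.15 g citric acid, at pH 6. Autoclave the glucose separately.
2. Grow static precultures at 30 °C, then shake hard to release cells. Borrow a microbiologist for sterile technique.
3. Inoculate 50 mL in identical 250 mL flasks at 5%, roughly matching turbidity. Use breathable closures.
4. Incubate for seven days at 30 °C, undisturbed or at 150 rpm. Use extra flasks for time points, as disturbed pellicles sink.
5. Measure starting and final glucose, pH and volume, and freeze filtered samples.
6. Collect the cellulose, sieving shaken cultures. Remove cells in 0.1 M NaOH at 80 °C for an hour, repeating until white, rinse to neutrality and dry at 60 °C to constant weight.

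Also report g/L. Spend any HPLC time on gluconic and ketogluconic acids, since these strains divert much glucose into them and may use them later. Your kit counts that as consumption although the carbon remains in the medium, which can misrank strains. For yield on sugar actually consumed, use the fall in total moles of glucose plus these acids. With the kit alone, call it yield per glucose lost.

If shaken yields are poor, plate the cultures out, because shaking favours mutants that make no cellulose, often seen as altered colonies.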